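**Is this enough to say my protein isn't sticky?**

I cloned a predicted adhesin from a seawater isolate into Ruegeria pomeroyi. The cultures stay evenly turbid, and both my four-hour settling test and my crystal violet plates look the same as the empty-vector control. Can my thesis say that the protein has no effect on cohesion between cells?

**Best answer:** Not yet. Both tests can miss a protein that makes cells harder to separate once packed. Spin down equal volumes at matched OD, leave the supernatant on, and roll the undisturbed pellets at about 33 rpm. Don't vortex, or you lose the signal. Follow OD600 at the top for two hours, in at least three independent experiments. A smaller area under the curve suggests greater cohesion, provided fully resuspended ODs agree. Until then, say only that it didn't promote aggregation in suspension under your conditions.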